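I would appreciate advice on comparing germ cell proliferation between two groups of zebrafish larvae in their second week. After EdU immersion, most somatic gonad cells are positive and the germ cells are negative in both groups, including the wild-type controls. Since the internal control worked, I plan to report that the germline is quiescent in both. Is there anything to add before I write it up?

That report could call multiplying cells quiescent and hide a real group difference. Somatic labeling does not establish that EdU can label germ cells.

Costain age-matched larvae for Vasa and phospho-histone H3 (pHH3), which bypasses analog incorporation. Although pHH3 sounds too sparse, positives become plentiful when you use tyramide detection and include nuclei stained throughout. Compare the percentage of Vasa-positive cells carrying that signal in each gonad, without converting it to a division rate. Laboratories disagree about this EdU problem, so test it by counting wild-type germ cells on alternate days. An increase contradicts quiescence.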